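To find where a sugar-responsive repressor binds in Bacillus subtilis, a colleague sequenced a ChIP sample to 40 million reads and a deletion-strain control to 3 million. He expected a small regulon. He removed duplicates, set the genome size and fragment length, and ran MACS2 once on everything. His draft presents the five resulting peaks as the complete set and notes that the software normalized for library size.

Review: The claim of completeness is premature. Normalization within MACS2 is no substitute for subsampling when the ChIP is thirteen times deeper, and something like half the sites could be absent. The evidence behind this concern is a single factor analyzed with an early release, so he should test it directly.

He should return to the alignments that still contain duplicates and pick a random tenth five times, using different seeds. Each 4-million-read subset is then called against the deletion strain at q = 0.05. If the subsets repeatedly show additional peaks, the original five should not define the regulon.

A second pass addresses the threshold. He should call the subsets with `-p 0.001 --scale-to large --nomodel --extsize L`, using his fragment length for L, and compute the irreproducible discovery rate for each pair. If the peaks that regularly pass 0.01 match the first pass, a short list is credible. If not, he should try different sampling fractions.

Before publication, he should examine coverage at related sugar-utilization operons, note any weak sites separately, and confirm binding in an independently grown culture.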